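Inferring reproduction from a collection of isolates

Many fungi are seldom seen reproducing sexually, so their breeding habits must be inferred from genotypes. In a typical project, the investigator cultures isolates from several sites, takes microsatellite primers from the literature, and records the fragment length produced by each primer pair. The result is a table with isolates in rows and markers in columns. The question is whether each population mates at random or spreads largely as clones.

The analysis begins by establishing how many loci the columns represent. Primer pairs designed without a genome can amplify overlapping DNA under different names. In one reference assembly of *Lecanosticta acicola*, MD11 lies inside MD1 and MD6 overlaps MD10, so a ten-marker panel covers at most eight independent loci.

This matters because the standardized index of association pools all locus pairs:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k)).

The variances and covariances refer to distances between isolates at each locus. Overlapping markers travel together through meiosis, whereas the significance test permutes them independently. Using every column can therefore make a sexual population look clonal, especially in a large sample, and removing clones offers no protection. Two fully redundant pairs among ten equally variable markers add about 2/45, or 0.04. This is a calculated expectation and does not by itself overturn earlier work with the panel.

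First, locate the primers or flanking sequences in an assembly and group nested, overlapping or adjacent markers. Placement on different contigs does not guarantee independence. Lacking an assembly, examine provisionally clone-corrected data with allele cross-tabulations and poppr's `pair.ia`. Constant size offsets suggest a repeat measured twice. Unusually associated pairs are only suspects, so present their exclusion as a sensitivity analysis.

Second, represent each group by a single marker, favouring reliable scoring, followed by completeness and diversity.

Third, assign multilocus genotypes anew, verify that the genotype accumulation curve reaches a plateau, and only then clone-correct.

Fourth, apply `ia` with 999 permutations to the complete and corrected datasets, giving priority to the latter.

Finally, repeat with the alternative representatives, which should agree. Significance that requires both members of a pair indicates redundancy.

Persistent association may reflect mixed lineages or admixture, so analyse sufficiently large lineages separately and verify ancestry with genome-wide SNPs. Panels known to be unlinked, or used solely to identify clones, need no pruning.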